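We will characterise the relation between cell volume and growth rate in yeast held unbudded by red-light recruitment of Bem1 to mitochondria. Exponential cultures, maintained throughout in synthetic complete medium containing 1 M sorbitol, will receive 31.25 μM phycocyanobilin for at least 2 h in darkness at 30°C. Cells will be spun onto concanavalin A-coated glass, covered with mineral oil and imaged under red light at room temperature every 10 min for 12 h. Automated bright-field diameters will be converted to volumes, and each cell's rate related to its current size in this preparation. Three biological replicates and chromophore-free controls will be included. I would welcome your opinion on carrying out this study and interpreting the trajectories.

Let's start with what bright-field sizing was built for: ordinary yeast, about 5 µm across, with a crisp wall, a simple shape and an equator that stays in focus. We need to ask whether our enlarging cells keep those properties.

Shape matters most, because we cube the diameter. Sequestering Bem1 prevents polarisation, so growth spreads over the whole wall, and these cells should be better spheres than budding yeast are. Flattening would have to increase substantially with size to distort the relation, which is unlikely for turgid, walled cells stuck to glass, with the oil floating on the medium above. The sorbitol protects against lysis, and since it is present throughout, we introduce no osmotic step.

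Next we have focus. If a cell grows from 5 to roughly 12 µm, its equator rises by 3.5 µm, which can shift the apparent edge. However, a rough edge error of 0.2 µm in diameter means 12% in volume at the start and 5% at the end, against a fourteenfold increase. A short z-stack and a detection range that admits large cells will cover this.

Finally, volume usually stands in for biomass because density is nearly constant. Very large yeast can become vacuolated and dilute, so we can't assume that here. But our question concerns volume itself, so this only limits the wording.

So we should go ahead as planned. We can estimate rates over windows of about an hour, end each track at budding or lysis, and report how many end that way. The chromophore-free cells should bud normally, giving us a reference under the same light and medium. We should expect absolute growth rate to rise with size, with growth per unit volume probably falling in the largest cells, and can report that as the volume–growth relation of unbudded cells in sorbitol at room temperature.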